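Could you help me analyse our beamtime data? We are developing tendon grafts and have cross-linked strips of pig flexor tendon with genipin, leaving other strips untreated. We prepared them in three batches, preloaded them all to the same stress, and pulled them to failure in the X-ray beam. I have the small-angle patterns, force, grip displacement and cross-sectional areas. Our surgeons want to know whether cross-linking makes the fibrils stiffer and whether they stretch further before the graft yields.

Start by comparing the D-period at preload, D₀, between groups. Methylglyoxal, another cross-linker, can shorten it by 1–2 nm, rivalling native extension to yield. Percentage strain then rises even if fibrils finish at the same period. I can't assume genipin does likewise, so measure it.

1. Judge any D₀ shift against your untreated strips' extension to yield. If it is negligible, use ordinary strain.

2. Otherwise, plot stress against absolute D and read D at tissue yield, using a 0.2% strain offset. Fit two Gaussians wherever a peak splits.

3. Calculate Δextension = ΔD_yield − ΔD₀, where Δ is genipin minus untreated. Give each term a confidence interval, with batch as a factor.

4. Divide tissue stress by your own tissue's fibril area fraction, provided the matrix bears negligible load. Stiffness is the maximum slope of this smoothed stress against D, in MPa/nm.

Lead your report with the yield periods and stiffness, and put percentages alongside. Tell the surgeons that cross-linked fibrils reach a longer period only if ΔD_yield shows it.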